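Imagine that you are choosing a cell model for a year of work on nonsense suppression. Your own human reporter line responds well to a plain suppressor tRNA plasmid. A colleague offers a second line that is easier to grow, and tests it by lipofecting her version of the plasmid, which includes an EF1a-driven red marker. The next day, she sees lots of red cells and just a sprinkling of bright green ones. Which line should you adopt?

Reject her line now, and you may be blaming the cells for the plasmid. A strong Pol II marker beside a Pol III gene can make responders several times rarer, in tandem or convergent orientation. You would hardly suspect it, because the marker and the remaining responders still glow normally. So give both lines the plain plasmid at equal copy number, and choose by the green percentage of all live cells. Run her version alongside it, too. We have little evidence across cell types, and that will show whether it happens in yours.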